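Dear Mira,

A detector credits your target with any light that falls in its channel. Plant biologists meet this when they tag a protein with green fluorescent protein and see a green rim around the chloroplasts. Chloroplasts can give that rim unaided, so the protein gets assigned to the wrong membrane. Untagged cells, imaged identically, expose the mistake. Any sample with its own glow needs such a twin, which brings me to your plan.

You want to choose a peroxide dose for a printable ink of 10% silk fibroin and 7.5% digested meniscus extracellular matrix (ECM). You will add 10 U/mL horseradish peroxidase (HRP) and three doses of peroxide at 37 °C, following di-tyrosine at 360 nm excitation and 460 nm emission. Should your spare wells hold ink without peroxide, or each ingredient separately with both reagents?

Your ECM, like the chloroplast, shines in the channel meant for something else, and its changes will be counted as crosslinking. Unlike the rim, though, this background must be followed through a reaction. With HRP and peroxide it falls for about ten minutes, possibly through oxidative damage, and more peroxide deepens the fall. Your highest dose could therefore look unfairly weak. Neither a starting baseline nor peroxide-free ink would reveal the loss.

Choose the separate ingredients. At each dose, run silk alone and 7.5% ECM alone with HRP. Read just before and after adding peroxide, then at least every five minutes. Zero silk and ink at the start, but zero ECM at the bottom of its dip, recording the drop separately. Plot each ink beside the sum of its components, since they may not be additive.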